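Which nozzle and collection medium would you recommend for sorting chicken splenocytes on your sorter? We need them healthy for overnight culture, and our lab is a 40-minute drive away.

I'd use a 100 µm nozzle at about 20 psi, which is gentle on splenocytes on most sorters. An 85 µm nozzle is faster if you need many millions of lymphocytes.

Collect into serum-coated 15 mL polypropylene tubes containing 3 mL of RPMI with 20% FBS, 25 mM HEPES and penicillin/streptomycin. The HEPES holds the pH outside the incubator. Sheath fluid dilutes this, so spin at 300 to 400 g for 8 minutes and resuspend in fresh medium before leaving.

The drive is fine with the tubes kept at about 4°C both ways. Bring cells at around 10 million per mL, adding a viability dye and filtering just before sorting. Culture in RPMI with 8% FBS and 2% chicken serum at 41°C, and sort twice what you need, since unstimulated chicken lymphocytes die readily overnight.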